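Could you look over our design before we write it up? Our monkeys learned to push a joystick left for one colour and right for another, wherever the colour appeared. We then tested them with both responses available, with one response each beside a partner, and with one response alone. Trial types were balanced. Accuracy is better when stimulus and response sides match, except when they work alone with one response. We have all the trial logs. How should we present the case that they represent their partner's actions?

First check whether they ever hold back alone. Monkeys trained only to choose may push every time, scoring 50% on both compatible and incompatible trials, which forces a zero effect. Tabulate each monkey's response rates to its own colour and the other colour. If both approach one, the control is uninformative. Train go/no-go with central stimuli, rewarding correct withholding too, then retest every condition. The effect may now appear without a partner. If you cannot retest after a failed control, report that co-representation is unestablished. Results across labs are mixed, so check this in your animals.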